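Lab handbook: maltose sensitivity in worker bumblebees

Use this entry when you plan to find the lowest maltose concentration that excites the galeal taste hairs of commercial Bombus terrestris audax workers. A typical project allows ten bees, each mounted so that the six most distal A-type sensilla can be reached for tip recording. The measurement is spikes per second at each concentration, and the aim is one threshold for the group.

1. Use only sensilla 1–3 in every bee. Sensilla 4–6 fire more to plain water, and in practice sorting does not separate those spikes from the main sugar neuron's.
2. Do not restore the other positions by subtracting a blank. Subtraction assumes a constant background, yet some sugars shut the water firing down.
3. Include demineralised water, because quieter sensilla are not necessarily silent.
4. Fit a mixed model with bee as a random effect, since contacts share animals. Test each maltose concentration against water, and report the lowest that significantly exceeds it (post hoc p<0.05).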